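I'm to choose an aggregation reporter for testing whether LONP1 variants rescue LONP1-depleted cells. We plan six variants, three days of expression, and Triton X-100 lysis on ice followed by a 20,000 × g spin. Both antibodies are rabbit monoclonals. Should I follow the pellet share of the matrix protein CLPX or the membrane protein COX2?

Either way, I'm letting an unselective signal stand for one state, and anything else it picks up will make that state look commoner. I remember that a stain for trimmed DNA in yeast also marks unexplained clumps, even in mutants unable to trim.

My clumps would be protein that pellets but disperses readily. It would exaggerate aggregation, and might make a useful variant look ineffective.

In LONP1-depleted cells, that describes much of the COX2, probably held in membranes or loose assemblies. Sonication largely releases it, while CLPX stays insoluble. I'll follow CLPX. Before interpreting any COX2 pellet, I'll split the lysate, sonicate half in detergent with eight 5-second pulses on ice, spin both, and count only the surviving excess as evidence of aggregation.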